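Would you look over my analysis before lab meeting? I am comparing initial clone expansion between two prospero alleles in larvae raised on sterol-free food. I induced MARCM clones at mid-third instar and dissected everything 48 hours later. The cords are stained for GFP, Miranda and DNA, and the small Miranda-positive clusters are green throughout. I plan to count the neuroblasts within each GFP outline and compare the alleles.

Hastily adjusting these counts upward because of the diet would add cells that do not exist. GFP undercounts late-induced prospero clones after roughly a week of extended larval life, when many neuroblasts turn quiescent-like and lose the reporter while retaining Miranda. Your chase lasted only two days, and your clusters are fully labelled, so that problem is absent.

Go ahead with the GFP outlines. Count the Miranda-positive cells inside each one, use identical settings for both alleles, and compare them with the larva as your unit of replication.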